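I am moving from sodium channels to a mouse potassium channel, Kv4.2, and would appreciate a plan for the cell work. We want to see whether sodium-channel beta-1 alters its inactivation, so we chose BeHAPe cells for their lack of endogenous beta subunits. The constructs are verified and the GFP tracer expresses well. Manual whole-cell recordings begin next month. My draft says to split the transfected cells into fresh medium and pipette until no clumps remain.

Change that step, because fresh medium and shear make BeHAPe cells bleb and resist sealing. Start conditioned medium now: grow them to confluence in IMDM with 10% serum, culture another week, filter at 0.22 µm and refrigerate. The day before recording, lift with Versene, wash and resuspend in conditioned medium, and pass through 10 µm mesh, barely pipetting. Plate sparsely in that medium across several dishes, and finish each within about 30 minutes in bath solution. Support is qualitative and relief is partial, so check your sealing in a pilot.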